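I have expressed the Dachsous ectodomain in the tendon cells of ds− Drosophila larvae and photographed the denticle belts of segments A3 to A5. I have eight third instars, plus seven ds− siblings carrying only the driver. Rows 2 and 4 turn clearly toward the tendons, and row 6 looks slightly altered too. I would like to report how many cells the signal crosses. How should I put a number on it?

Row 6 cannot set the range yet. Distant rows can shift even in larvae lacking Fat, where Ds–Ft bridges cannot form, so your comparison could make one cell look like two.

Raise ft− larvae with the same driver and ectodomain construct, and ft− larvae with the driver alone, in matched backgrounds. You need both because ds− and ft− patterns already differ. Start with at least five each, adding more as their variance requires.

Score blind. For each row and larva, calculate (anterior − posterior)/(all denticles, including sideways ones). Then estimate this effect, with a confidence interval across larvae:

(ds− with construct − ds− baseline) − (ft− with construct − ft− baseline).

Rows 1, 2, 4 and 5 touch tendons, while rows 0 and 6 are two cells away. Confirm this from cell outlines, and set aside row 3, which lies between sources.

Report the farthest distance with a corrected shift toward the tendon, provided intervening cells respond. Check that adjacent ft− rows show no clear repolarisation and that row 6 tracks row 5. If row 6 shifts equally in both mutants, report one cell, noting that weak relay is not excluded.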